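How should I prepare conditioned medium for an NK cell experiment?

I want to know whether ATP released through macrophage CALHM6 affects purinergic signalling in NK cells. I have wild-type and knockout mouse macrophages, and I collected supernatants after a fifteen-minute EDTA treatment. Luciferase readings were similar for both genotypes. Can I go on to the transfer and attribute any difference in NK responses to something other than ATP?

Remake the supernatants first. Unlike CALHM1, CALHM6 yields no detectable ATP on brief chelation, probably because it has yet to reach the surface, so your samples would miss its contribution.

Keep both genotypes in normal calcium-containing medium with 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156, which slows ATP breakdown. Leave that medium on for three hours at 37°C, then compare each genotype's ATP increase over inhibitor-only wells. Evidence for these conditions is limited, so confirm a difference before transferring, and give control NK cells the same additives.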